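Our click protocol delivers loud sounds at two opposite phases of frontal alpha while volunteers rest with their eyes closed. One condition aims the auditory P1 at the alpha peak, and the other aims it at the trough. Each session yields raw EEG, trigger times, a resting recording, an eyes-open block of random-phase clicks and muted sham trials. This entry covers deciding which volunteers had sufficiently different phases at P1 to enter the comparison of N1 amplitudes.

Base inclusion on a causal phase estimate, which uses no samples after the moment being measured. Zero-phase filtering followed by a Hilbert transform can make conditions that were opposite at onset look nearly in phase 60 ms later, probably because later evoked activity leaks backward. You could then exclude correctly targeted volunteers.

1. Find alpha frequency f in the eyes-closed spectrum after removing the 1/f trend, and P1 latency L, in seconds, in the random-phase block. Both vary between people.
2. Confirm that each onset target was (desired P1 phase − 360° × f × L) modulo 360°, with peaks at 0°. This allows for the rhythm's advance before P1.
3. Cut raw windows ending at onset and at L. This matters most, because it excludes the later response.
4. Apply the endpoint-corrected Hilbert transform, which limits distortion at the window's edge. Fourier transform each window, zero the negative frequencies and double the positive ones. Multiply by the complex response of a causal band-pass filter spanning 0.75f to 1.25f, invert, and take the last sample's angle.
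5. Judge targeting at onset, before any response. Average exp(i × (measured − target)) across trials, in radians. The angle gives bias and the length gives consistency. About 10° and 0.9 are achievable, although reusing the triggering algorithm flatters both.
6. Use the causal P1 means for inclusion, expecting them to be nearly opposite. Good onset scores do not make zero-phase P1 values safe.
7. Check the leakage explanation, since evidence separating it from real resetting is thin. Plot both estimates over time, looking for an amplitude dip and phase swing in one condition. Then add the average random-phase response to the shams and run both pipelines. Convergence there requires no reset.

Causal filters lag, so report that the separation shows where the prior rhythm was heading. It does not prove that alpha continued undisturbed.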